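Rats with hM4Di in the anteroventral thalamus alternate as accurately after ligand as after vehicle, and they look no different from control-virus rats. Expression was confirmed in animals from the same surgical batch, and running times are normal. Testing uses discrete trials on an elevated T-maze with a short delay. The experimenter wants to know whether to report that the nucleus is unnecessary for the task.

The usual first response is to clean the arms more carefully and repeat the test. Cleaning reduces odor, but each arm still looks and feels different, which may be enough for a partly inhibited rat to alternate.

To check for a hidden deficit, make all these cues unreliable together. Use a symmetrical four-arm maze with the arm opposite the start blocked. After the sample, pick up the rat and rotate the apparatus 90° or 180°, clockwise or counterclockwise, on a balanced, unpredictable schedule. Re-form the T with its start at the original room position. Reward the side of the room not yet visited, whichever arm lies there.

Give at least four such sessions without drug. Then retest both groups under ligand and vehicle, with and without rotation, keeping handling equal and delays near 10 seconds. Controls must stay well above 50%. Examine the virus-by-drug interaction in each version, and use Bayes factors before reporting spared performance.

Support for this remedy comes from one laboratory, and rotation may partly act by increasing difficulty. Test the three-way interaction with task before saying that the versions differ.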